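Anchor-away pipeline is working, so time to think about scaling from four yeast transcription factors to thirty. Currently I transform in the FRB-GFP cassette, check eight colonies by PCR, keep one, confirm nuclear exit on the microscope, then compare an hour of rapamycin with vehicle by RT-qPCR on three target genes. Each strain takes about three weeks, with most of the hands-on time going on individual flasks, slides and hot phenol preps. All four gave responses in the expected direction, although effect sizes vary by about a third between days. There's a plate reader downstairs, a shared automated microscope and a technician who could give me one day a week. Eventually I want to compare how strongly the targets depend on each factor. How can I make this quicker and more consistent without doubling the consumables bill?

Move to plates and separate strain building from measurement, so that factors are compared side by side.

- Build ten strains per batch, with the technician handling transformations and PCR. Screen four colonies first, and keep two positives to catch clone effects.
- Use the plate reader to flag tagged strains that grow poorly without rapamycin.
- Check nuclear exit in concanavalin A-coated, glass-bottomed 96-well plates on the automated microscope. Quantify it, because incomplete removal looks like weak dependence.
- Grow 2 to 3 ml cultures in 24-well deep plates, treating at an OD600 near 0.4 with 1 µg/ml rapamycin from single-use aliquots. Harvest into cold methanol to fix the timing.
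- Replace phenol with lyticase and magnetic beads plus DNase. Homemade bead mix and 5 µl qPCRs keep costs down.

Pilot this on your four existing strains. Then run three biological replicates on separate days, with paired vehicle controls, two reference genes, and the untagged parent and one established strain in every batch. Analyse log2 fold changes with day as a blocking factor, which accounts for shared daily drift. Also compare each strain's target levels in vehicle with the parent's, since tagging alone may shift the starting point. Where they differ, report both vehicle and rapamycin values relative to the parent.

For ranking dependence, remember that stable mRNAs understate the effect at one hour, while indirect effects accumulate. Confirm key comparisons by 4-thiouracil labelling or Pol II ChIP at about 30 minutes. If your target list grows, price pooled 3' RNA-seq, which may beat qPCR.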